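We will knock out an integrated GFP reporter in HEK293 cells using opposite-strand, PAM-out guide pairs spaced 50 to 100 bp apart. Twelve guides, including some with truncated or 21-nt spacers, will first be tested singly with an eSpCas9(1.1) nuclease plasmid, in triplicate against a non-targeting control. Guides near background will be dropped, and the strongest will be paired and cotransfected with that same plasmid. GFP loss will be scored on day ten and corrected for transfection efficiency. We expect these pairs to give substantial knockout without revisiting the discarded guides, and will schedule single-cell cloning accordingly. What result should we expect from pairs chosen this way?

What could make a guide fail here? The enzyme itself could. The mutations that make eSpCas9(1.1) more specific also make it less tolerant of truncated spacers and extra 5′ nucleotides. So I expect some of the twelve guides to look weak. Does that mislead the selection? No. The screen uses the same enzyme, cells and reporter as the final experiment. Any guide that passes has already shown that its spacer works.

Does the pairing add a new requirement? PAM-out orientation and close spacing matter for nickases, which must cooperate to break both strands. This enzyme cuts both strands by itself. Each guide can therefore disrupt GFP even if its partner does nothing. Could the two complexes block each other? At 50 to 100 bp apart, they should both have room. They will share the available Cas9, but that should cost little with two strong guides.

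Could repair preserve fluorescence? Two cuts often rejoin precisely, and some deletions will be in frame. But GFP needs an intact barrel. Losing roughly 17 to 33 residues from it should destroy fluorescence in any frame.

What about the readout? GFP is stable, but ten days of division should dilute the old protein well. Multiple reporter copies would make complete loss harder, though the single-guide screen would already reveal that. The non-targeting control accounts for silencing and general effects of transfection.

I find no good reason to doubt the plan. I expect, with high confidence, substantial GFP loss, probably similar to or above that from the better single guide. Many edited alleles should carry the intervening deletion, and others will carry small indels. Pair the strongest guides, leave the discarded ones aside, and schedule the cloning as planned.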